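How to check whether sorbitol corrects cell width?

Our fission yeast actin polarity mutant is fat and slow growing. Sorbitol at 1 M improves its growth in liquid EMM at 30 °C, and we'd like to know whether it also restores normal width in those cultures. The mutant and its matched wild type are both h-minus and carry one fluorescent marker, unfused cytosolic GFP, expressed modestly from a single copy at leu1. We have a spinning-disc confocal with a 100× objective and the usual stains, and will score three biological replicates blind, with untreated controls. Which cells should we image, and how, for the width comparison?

Sorbitol supports the cells osmotically, so their dimensions depend on what surrounds them at the moment of imaging. Rinsing into plain buffer for staining, or mounting on an ordinary pad, could swell them, and fixation could shrink them. Live imaging in their own medium avoids both. Any narrowing that sorbitol causes in normal cells will show in your treated wild type.

At 1 M it also raises the medium's refractive index, changing the bright-field halo and potentially moving the apparent edge between precisely the groups you want to compare. Fluorescence at the cell's midplane, a few microns from the coverslip, is much less affected. Your GFP already fills that outline. It omits the thin wall, but that offset is small beside an obviously fat phenotype, and modest expression shared by both strains is unlikely to distort shape. Calcofluor would add a wall-binding compound whose staining may itself differ in a polarity mutant, for little benefit.

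Cell selection deserves more thought. Measuring only septated cells is a familiar way to match stage, and is essential for length at division. Width changes little through the normal cycle, though, and here that filter could exclude the fattest cells if they rarely divide. Since sorbitol improves growth, it could exclude different fractions from each culture. Your question concerns the cultures, so an unselected sample of intact cells answers it better. Both strains being h-minus also removes mating as a source of odd shapes.

I'd image live cells from all four groups after several generations of exponential growth, at similar density, settled in lectin-coated glass-bottom dishes in their own medium at 30 °C. Take short GFP stacks of random fields and measure maximum width perpendicular to the long axis at each cell's midplane, using half-maximal intensity as the edge. Score about a hundred cells per culture, then compare the mutant's excess over wild type with and without sorbitol across replicates. I'm confident this would reveal any substantial correction.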